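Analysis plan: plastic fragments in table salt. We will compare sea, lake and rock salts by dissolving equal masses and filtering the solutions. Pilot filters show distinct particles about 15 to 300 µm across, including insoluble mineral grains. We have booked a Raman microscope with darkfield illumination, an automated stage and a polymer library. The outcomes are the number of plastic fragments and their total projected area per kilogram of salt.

The natural first choice would be to raster each filter rapidly, cluster the spectra and count polymer pixels. We expect that to read low, because weak spectra go unassigned, trimming edges and erasing some fragments altogether. Perhaps half the fragments and two thirds of the area could be lost. We will therefore measure geometry optically and identify particles individually.

1. We will load filters lightly so that particles do not merge, clamp them flat to hold focus, and take darkfield images in which the smallest target exceeds about 50 pixels in area.
2. After slight blurring, each pixel will be compared with its Gaussian-weighted local mean minus a constant. Large and small particles will have separate passes, with initial windows of 49 and 9 pixels.
3. Windows, constants and the size boundary will be fitted to several hand-annotated images by minimising mean relative error across count, total area and summed Feret diameters. False positives and omissions will be audited separately, as they can offset each other.
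4. Each particle will receive a central acquisition of about 20 s for library matching. For bent or hollow shapes, the point will be shifted well into the material. Some particles will be probed in several places to test whether one spectrum suffices.
5. We will count confirmed plastics and add their optical areas. Where particles are too numerous, we will identify a random n of the N detected and scale by N/n, before dividing by salt mass.

Because reports from other laboratories are inconsistent, we will also map one field rapidly, register it to its photograph, merge split regions and remeasure unassigned particles for longer. The ratio of mapped to confirmed optical area will estimate local recovery. No borrowed correction factor will be applied. Poorly visible or composite particles will be mapped with finer steps and longer exposures.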